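Hard-sphere scaling is meant to tell you how much dissolved polymer will clump a suspension. For polymer-coated beads and short chains it can fall far short, perhaps because the coils enter the coating, and nothing clumps at the calculated dose.

Summing recovered radiolabel is meant to measure drug absorption. Skipping breath collection can work in rats yet undercount in mice, which may exhale much more label, for unclear reasons. Both methods stretch experience beyond the cases behind it.

**Exercise**

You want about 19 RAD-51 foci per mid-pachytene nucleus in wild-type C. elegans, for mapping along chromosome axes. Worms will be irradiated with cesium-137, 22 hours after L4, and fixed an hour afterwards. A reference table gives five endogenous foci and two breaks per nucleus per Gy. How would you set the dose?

**Solution**

The tabulated yield was inferred from other cases, and using it assumes that their rates are universal. Mammalian cells and crossover markers correspond to the hard spheres and rats. They suggest 7 Gy, which, like the polymer dose, may be much too little.

The size of the error has to be measured. These nuclei can acquire about 0.7 foci per Gy, a third of the tabulated figure, reaching about 12 at 10 Gy and 25 at 30 Gy. Why remains unknown. Within that range, use:

Dose in Gy ≈ (target foci − 5) / 0.7

This gives 20 Gy, comfortably below the 60 Gy that would distort your map by changing focus positions. Evidence from other laboratories is mixed, so test 0, 10, 20, 30 and 45 Gy, with at least six gonads each across two replicates, and take the final dose from your own counts.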